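# Seeding printed lentiviral arrays without rinsing

When cells are seeded onto printed spots that must each deliver one construct, rinsing can mix neighbouring constructs. With HEK293 cells on lentivirus dried in trehalose/protamine buffer onto fibronectin islands on polyacrylamide (about 340 µm wide, 500 µm pitch), rinsing before seeding or after attachment increases cross-contamination. The usual washes to clear loose vector and unattached cells therefore work against you.

## Why

Without rinsing, cells within an island respond largely alike, probably because undisturbed vector mostly stays where it was printed and transduces the cells that land there. One possible explanation for the rinse effect is that moving liquid sweeps vector onto neighbouring islands. For the later rinse, another is that it dislodges cells, which then settle on other islands.

## What to do

1. Seed HEK293 cells at 40% confluence directly onto the freshly printed, unrinsed array.
2. Allow 30 minutes at room temperature for attachment.
3. Move the dish to 37 °C and 5% CO₂ in the same medium, without washing off unattached cells.

A few cells can still express a neighbour's construct. Before averaging an island's signal, exclude sub-regions that are unusually bright or whose time course disagrees with the rest.

## How to check

1. From one print run, make replicate dishes with two colours on adjacent islands and some vector-free islands.
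2. Leave some unrinsed, rinse some before seeding, and rinse others after attachment.
3. After two to three days, measure the fractions of wrong-colour cells on virus-printed islands and fluorescent cells on vector-free islands.

A rise with the early rinse points to moved vector, since no cells were present. A rise with the later rinse could reflect moved cells or vector. Similar, low fractions mean that rinsing is not a detectable problem in your system. High fractions in every group suggest printing carry-over, vector release or relocating cells.

## How far it reaches

Don't assume that the effect carries over to other cells, buffers, substrates, spacings or plasmid arrays. Check first in those cases, and before adopting a gentler rinse or washing earlier than day two.

## When washing is still right

Established HEK293 arrays tolerate washes and perfusion during imaging at two to three days, but by day four the cells form mounds that lift off easily. Non-motile cardiomyocytes on uniformly fibronectin-coated gel keep their pattern through routine medium changes from 48 hours. Where a dish or well holds only one construct, rinsing cannot mix constructs.

## The decision

Seed without rinsing, and add a rinse only if it beats unrinsed dishes from the same print run.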